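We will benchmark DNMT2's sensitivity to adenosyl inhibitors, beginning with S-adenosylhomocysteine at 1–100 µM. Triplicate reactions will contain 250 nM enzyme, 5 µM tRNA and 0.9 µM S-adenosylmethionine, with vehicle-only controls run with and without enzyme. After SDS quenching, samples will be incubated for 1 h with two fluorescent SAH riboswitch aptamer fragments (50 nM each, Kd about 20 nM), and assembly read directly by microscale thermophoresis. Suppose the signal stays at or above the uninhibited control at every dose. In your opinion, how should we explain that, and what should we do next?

I'll start with what the aptamer sees. It reports methylation by binding the product, S-adenosylhomocysteine (SAH), and our first inhibitor is that same molecule. SDS stops the enzyme but leaves the added SAH in the sample, where it is indistinguishable from SAH made during the reaction.

How large is that contribution? With 0.9 µM S-adenosylmethionine, the enzyme can make at most 0.9 µM SAH, and probably makes considerably less. Our lowest dose already exceeds that. With 50 nM of each fragment and a Kd near 20 nM, 1 µM SAH should drive assembly roughly to saturation. Even with the enzyme completely inhibited, every dose would read at or above the uninhibited control. Diluting wouldn't rescue this, because the added SAH would still outweigh the product. Our vehicle controls can look perfect, since neither contains added SAH.

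Could DNMT2 really be insensitive? I doubt it, since SAH competes for the cofactor site and we are supplying up to about a hundredfold excess over the cofactor. I would expect substantial inhibition at the upper doses, but these readings cannot show it either way.

I would therefore explain the result as direct detection of the inhibitor, and infer no resistance, activation or IC50 from it. I would first run the SAH series without enzyme, expecting the same high signal. Subtracting that background won't recover activity from a saturated sensor, so I would then measure SAH inhibition through the methylated tRNA, using tritiated S-adenosylmethionine with filter binding, or LC-MS of 5-methylcytidine, within the linear phase of the reaction.

For the other adenosyl compounds, including sinefungin, I would test each across its dose range without enzyme, both alone and with a subsaturating SAH spike. Only those that neither trigger nor disrupt aptamer assembly should be benchmarked by thermophoresis.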